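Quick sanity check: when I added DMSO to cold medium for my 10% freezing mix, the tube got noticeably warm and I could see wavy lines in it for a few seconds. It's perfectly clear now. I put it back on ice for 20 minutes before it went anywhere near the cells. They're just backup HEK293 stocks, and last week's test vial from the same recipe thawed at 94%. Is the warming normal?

Yes, that's completely normal. DMSO releases heat when it mixes with water, and the wavy lines are just liquids of different refractive index blending together. The warmth only matters if cells are present during mixing, and 20 minutes on ice is plenty to cool a tube back down. With a clear solution and 94% viability from the same recipe, there's nothing to change, so carry on freezing as usual.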